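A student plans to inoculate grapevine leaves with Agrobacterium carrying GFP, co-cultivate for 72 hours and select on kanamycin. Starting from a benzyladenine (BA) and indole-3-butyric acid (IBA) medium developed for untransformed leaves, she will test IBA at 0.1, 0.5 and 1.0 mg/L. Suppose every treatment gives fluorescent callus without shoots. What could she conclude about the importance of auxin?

Model answer: The design varies the amount of an ingredient whose identity was settled under different circumstances. When the material changes, the best ingredient may change too, and no dose series of the old one will reveal that. IBA was chosen for untransformed tissue, so its failure in infected, selected tissue could lead her to dismiss auxin wrongly. She could conclude only that these three treatments failed.

Similar auxins are not interchangeable. In one cultivar, transgenic shoots arise with indole-3-acetic acid (IAA) but not IBA, apparently best around 0.4 mg/L with 2.5 mg/L BA. The cause is unknown and the exact optimum uncertain. She should therefore compare both auxins on inoculated explants under selection, at 0.1–0.5 mg/L in increments of 0.1, against 1.5–3.0 mg/L BA. Each pairing should continue from preculture through shoot formation and be judged by its yield of independent fluorescent shoots.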